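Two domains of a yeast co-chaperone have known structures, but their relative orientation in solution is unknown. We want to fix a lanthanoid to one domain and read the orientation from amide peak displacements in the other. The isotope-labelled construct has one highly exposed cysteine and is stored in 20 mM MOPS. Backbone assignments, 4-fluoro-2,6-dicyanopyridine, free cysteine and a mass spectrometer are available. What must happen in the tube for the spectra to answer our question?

Work backwards from the signal. A pseudocontact shift is the difference between a nucleus's paramagnetic and diamagnetic chemical shifts, and it depends on position relative to the metal. Interpretable shifts therefore require one well-defined site, which forms when both nitriles of the attached pyridine condense with an aminothiol.

Attachment adds 127 Da. Each condensation adds cysteine (121 Da) and releases ammonia (17 Da). For n converted nitriles, it follows that

ΔM = 127 + 104n Da.

We need n = 2, or 335 Da. Analogy with other cyanopyridines predicts that millimolar cysteine will get there, but this reaction is far slower. At around 10 mM overnight, expect n = 0 without salt and n = 1 with it. **Reaching n = 2 promptly takes both salt and concentrated cysteine.** Salt may screen repulsion involving cysteine's carboxylate, although that explanation is untested and the effect may vary between proteins. Aminothiols without that charge react more readily, so their rates do not transfer.

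These requirements set the procedure.

1. To attach the pyridine, reduce the protein, remove the reductant, and hold 50 µM protein with 250 µM reagent overnight at 25 °C and pH 7.5.
2. To clear reagent and introduce salt, exchange into 300 mM NaCl, 50 mM Tris-HCl, pH 7.5.
3. To drive both condensations, incubate 50 µM protein for 30 minutes at 25 °C in **0.5 M cysteine and 300 mM NaCl**, with 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5.
4. Calculate n from the intact mass. If it falls short, verify those two concentrations first. A delicate protein needs time courses at several levels of each.
5. Once n = 2, exchange into low-salt NMR buffer. Because the tag absorbs, the molar concentration in a 1 cm cell is A₂₈₀/(ε_protein + 6850).
6. Add roughly 0.6 equivalents of lanthanoid, since substantially more risks broadening and precipitation.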